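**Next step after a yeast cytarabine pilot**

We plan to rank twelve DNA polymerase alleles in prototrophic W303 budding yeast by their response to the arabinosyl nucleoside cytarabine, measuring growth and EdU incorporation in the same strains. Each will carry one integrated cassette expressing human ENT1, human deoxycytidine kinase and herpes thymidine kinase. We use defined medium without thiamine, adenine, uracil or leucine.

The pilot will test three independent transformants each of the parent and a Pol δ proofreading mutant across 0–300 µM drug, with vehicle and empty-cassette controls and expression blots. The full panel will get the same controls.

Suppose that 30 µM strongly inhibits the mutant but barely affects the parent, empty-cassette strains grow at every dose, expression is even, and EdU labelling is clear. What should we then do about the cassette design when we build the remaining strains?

A proofreading mutant could look more sensitive than its parent simply because it imports or phosphorylates more cytarabine. An extra cassette copy or a particularly strong transformant would do that. In the outcome you describe, though, expression is even and the comparison rests on three independent transformants of each strain, so unequal cassette dosage is an unlikely explanation. That replication also argues against a stray mutation picked up during transformation, which is a reasonable worry in a mutator.

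The mutant might instead be generally sickly, or vulnerable to something in the drug preparation. Your vehicle controls account for its baseline growth, and the empty-cassette strains growing at 300 µM show that inhibition requires the introduced uptake and activation pathway. The parent's weak response at 30 µM is no sign of an inadequate cassette, since the same machinery delivers enough drug to inhibit the mutant. It is what you would expect if proofreading removes incorporated cytarabine, and it gives you room to resolve intermediate alleles.

Clear EdU labelling shows that the cassette also supports your second readout. Thymidine kinase or deoxycytidine kinase could affect nucleotide pools somewhat, but every ranked strain will carry both, and nothing in this result would suggest that they obscure the polymerase effect. Nor is the medium a concern, because prototrophic budding yeast makes its own thiamine, adenine, uracil and leucine, and you will have demonstrated expression and drug response in that very medium.

Two genotypes can't guarantee that all twelve alleles will separate, and some may well tie with the parent. That would not be a reason to raise expression in advance, which could just crowd the sensitive alleles together at complete inhibition. Changing promoters or splitting the kinases between constructs would also mean that the pilot no longer validated the strains you were building.

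Given that result, I would be quite confident in the design. Keep the cassette exactly as it is, build the remaining strains the same way, and run the panel with the controls you already plan.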